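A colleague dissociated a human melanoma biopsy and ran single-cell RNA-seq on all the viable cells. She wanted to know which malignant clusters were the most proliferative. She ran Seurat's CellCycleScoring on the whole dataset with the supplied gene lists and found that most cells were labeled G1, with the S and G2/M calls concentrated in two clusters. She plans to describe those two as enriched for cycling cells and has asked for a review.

Her analysis suits the question, and she should go ahead.

A large G1 class deserves a moment's thought because Seurat assigns that label whenever the S and G2/M scores are both negative. In material far from the source of its markers, such as purified S-phase mouse embryonic stem cells scored alone, this rule can put most replicating cells in G1. The suspected cause is a mismatch of species or cell type. Staging such cells calls for markers derived against the fraction of the genome each cell has replicated.

Her sample, however, is a human tumor with no selection by phase, which is the kind of material the default lists came from. Many cells in a biopsy are not dividing, so a G1 majority is unsurprising. Paired DNA sequencing is unnecessary for this broad comparison.

She should add the S and G2/M calls in each malignant cluster, divide by that cluster's cell count, and show MKI67, TOP2A and PCNA expression alongside as usual. Her legend should read G0/G1, since the scoring does not separate resting cells from G1 cells.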